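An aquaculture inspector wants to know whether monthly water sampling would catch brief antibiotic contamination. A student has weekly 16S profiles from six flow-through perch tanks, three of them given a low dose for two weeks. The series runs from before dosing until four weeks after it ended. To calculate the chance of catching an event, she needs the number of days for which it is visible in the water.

**Can she count all six weeks after dosing began?**

No, that could overstate detection severalfold. Low doses may need two weeks to shift water clearly, and the shift can fade within a week of washout while fish skin remains altered. Evidence for those timings is limited, so she must measure her own.

**How should she find the visible period?**

For each date, she calculates Bray–Curtis distances at equal read depth and runs PERMANOVA against same-day controls, permuting tanks. She counts dates when treated-to-control distances clearly exceed control-to-control and baseline distances. Effect sizes must guide her, because three tanks per group cannot give p below 0.1. Chance alone gives an average R² of 1/(n−1), or 0.2 here. Ambiguous dates set upper and lower bounds on the period.

**What does that mean for the schedule?**

With a visible period of W days and visits every T days, the chance of sampling a randomly timed event while visible is W/T, capped at one. If W were seven, monthly visits would catch at most about a quarter.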